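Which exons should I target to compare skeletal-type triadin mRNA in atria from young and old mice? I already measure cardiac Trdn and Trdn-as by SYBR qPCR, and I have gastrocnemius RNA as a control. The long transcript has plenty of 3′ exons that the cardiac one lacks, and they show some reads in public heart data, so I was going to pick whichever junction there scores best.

Best answer: Keep your forward primer on the 5′ side of the Trdn-as promoter, as Trdn is transcribed. Start in the last sequence common to both isoforms, near exon 8, and end in the first skeletal-specific exons, near 9–10. Avoid the cardiac-only end and insist on a spliced amplicon, since Trdn-as extends to exon 8.

Those public reads need not come from long mRNA. In mouse heart, the antisense promoter also launches a non-coding sense transcript, whose unannotated first exon is spliced to the exons you were considering. Even a flawless junction pair there amplifies both. An apparent age effect could reflect either RNA, and a real increase could be diluted.

The size of this error is not established, so check it in your atria. Using equal inputs, run a distal pair alongside and work out Q = E^(gastrocnemius Cq − atrial Cq) for each, with E equal to 2 for perfect doubling. Follow up a much higher distal Q with 5′ RACE. Your upstream pair may also see TRISK51, so naming TRISK95 takes long reads, long-range PCR or protein data.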